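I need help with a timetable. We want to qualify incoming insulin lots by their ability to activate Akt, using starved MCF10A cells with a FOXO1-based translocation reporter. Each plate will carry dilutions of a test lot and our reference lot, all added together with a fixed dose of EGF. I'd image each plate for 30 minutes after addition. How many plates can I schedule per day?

Variation between plates is already handled by having the reference on each. Your throughput, though, rests on reading a stand-in for one pathway immediately after stirring up several. Anything else that moves the stand-in at that stage gets counted as the activity you're certifying.

Here, some early export doesn't require Akt, and probably reflects other kinases. It would inflate the apparent Akt response, and could flatter a weak lot.

With this cell line and mixture, the reporter needs about an hour to become specific. Akt-inhibited cells also rise at first, and are suppressed only afterwards. So spend the first day on a six-hour run with unstimulated wells and stimulated wells given vehicle, MK2206 or ipatasertib beforehand. Locate the time from which neither drug leaves an appreciable rise. If that supports scoring at 90–360 minutes, budget one plate per working day, or more if your imager can cycle between staggered plates.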